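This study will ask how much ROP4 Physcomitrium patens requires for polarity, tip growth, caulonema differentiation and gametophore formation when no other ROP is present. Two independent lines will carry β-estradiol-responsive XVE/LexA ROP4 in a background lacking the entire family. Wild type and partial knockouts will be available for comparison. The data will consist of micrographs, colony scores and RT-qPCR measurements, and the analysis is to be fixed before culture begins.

Stages of rescue arise as increasing induction supplies the different total amounts of ROP that different processes require. With ROP2, those stages can fit between 0.02 and 0.9 nM, some only twofold apart. We expect similar crowding with ROP4 and will check each line, since starting at 1 nM or stepping tenfold could conceal the order.

**Doses.** Both lines will receive 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM, the last covering lines that respond maximally only to a thousandfold more inducer. Wild type will receive solvent alone or 1 µM. DMSO stocks will be added to media after autoclaving.

**Culture.** Our chosen procedure uses a 1 nM preculture to permit protoplast isolation, two days of regeneration on PRMB, and transfer to dosed BCDA. Shape, cell length and caulonema frequency will be scored on day five after isolation. Colonies will continue on ammonium-free BCD with the same doses until gametophore scoring in week four. Uninduced colonies must revert to the null form.

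**Thresholds.** Each process will be assigned the lowest dose at which it is seen. Phenotype takes priority because it distinguishes low doses whose transcripts are scarcely measurable. Where those doses differ, our first follow-up will be to subdivide the relevant interval.

**Upper range.** No plateau or failed rescue will be reported until phenotypes and transcripts have been compared at 0.9 nM and 1 µM. Additional expression or rescue will prompt a series between 1 nM and 1 µM.

**Expression.** We will calculate transgene transcript abundance divided by summed wild-type abundance of all ROPs, and compare the plants with partial knockouts. This ratio may remain under one even at high doses. Poor growth will not be attributed to underinduction without it, as a ratio near thirty also impairs growth and is attainable at 1 nM in a strong line.

We will report a separate rank order by dose for each line.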